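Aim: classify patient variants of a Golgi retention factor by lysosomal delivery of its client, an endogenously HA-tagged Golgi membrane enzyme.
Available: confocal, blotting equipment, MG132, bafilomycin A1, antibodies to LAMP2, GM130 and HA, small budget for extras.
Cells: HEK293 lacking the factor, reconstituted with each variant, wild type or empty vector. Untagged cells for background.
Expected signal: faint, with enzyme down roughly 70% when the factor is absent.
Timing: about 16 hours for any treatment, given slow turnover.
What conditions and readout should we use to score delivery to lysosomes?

A 70% drop in enzyme fits lysosomal destruction, but it also means that the molecules you want to locate lose their HA epitope on arrival. Untreated cells could show little overlap with LAMP2 even when delivery is extensive, and a blot alone would show loss without showing where it happened. You need to preserve the enzyme in lysosomes while disturbing its route there as little as possible.

Bafilomycin is the obvious candidate on your shelf, but the pump it inhibits also acidifies the Golgi and endosomes. Golgi enzyme retention can depend on that pH, as does onward traffic through endosomes. Over 16 hours, it could displace the client even with wild-type factor present, or stall it before lysosomes, blurring the very differences you want to classify. A short pulse would lessen that risk, but with slow turnover and a faint signal, too little would accumulate. MG132 doesn't help, since it mainly targets the proteasome, and overnight exposure is toxic and depletes the free ubiquitin used in membrane protein sorting.

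Inhibiting the lysosomal proteases directly avoids the pH problem. Leupeptin, E-64d and pepstatin A are inexpensive, generally tolerated overnight, and should let HA accumulate where it would have been destroyed. Lysosomes may swell, so I'd measure HA intensity within them rather than rely on a pixel correlation. Your untagged cells cover the background, and GM130 lets you exclude Golgi signal where the two compartments crowd together near the nucleus.

So spend the small budget on those inhibitors, and treat for 16 hours with about 100 µM leupeptin and 10 µg/mL each of E-64d and pepstatin A, alongside vehicle, handling the untagged cells identically. Stain for HA, LAMP2 and GM130, and score the fraction of each cell's background-subtracted HA that lies in LAMP2-positive, GM130-negative structures. Classify each variant by how much that fraction rises with the inhibitors, on a scale running from wild type, for intact retention, to empty vector, for complete loss.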